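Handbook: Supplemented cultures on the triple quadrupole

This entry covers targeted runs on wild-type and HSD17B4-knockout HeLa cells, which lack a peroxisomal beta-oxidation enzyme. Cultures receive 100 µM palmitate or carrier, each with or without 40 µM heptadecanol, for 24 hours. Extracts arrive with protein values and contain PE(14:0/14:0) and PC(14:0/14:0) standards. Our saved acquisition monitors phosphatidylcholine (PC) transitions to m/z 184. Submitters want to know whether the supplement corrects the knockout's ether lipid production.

Transitions to m/z 184 detect choline lipids, but palmitate rescue appears in ether phosphatidylethanolamine (PE). The saved acquisition would make a nearly complete recovery look like a failure.

1. Add PE(O-39:7) and the PE standard to the run. Keep PC(O-37:4) as a secondary marker, because the mutant's ether PC stays flat during rescue.
2. Verify that both peaks are strong and grow with labeling time, so that they reflect incorporation.
3. Divide each area by its class standard's area, multiply by the standard amount, and divide by mg protein. This corrects for recovery and input, giving arbitrary units.
4. Subtract the matching heptadecanol-free value to remove background.
5. Never pool the classes. Unresponsive PC dilutes the mutant's fold recovery, and palmitate markedly lowers wild-type ether PC, dragging down the reference.
6. Score rescue from the mutant's PE increase, and show wild type with and without palmitate so that any shift in the reference is visible.

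This behavior is established only for HeLa cells at this dose and duration. Inspect both classes afresh for other submissions.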